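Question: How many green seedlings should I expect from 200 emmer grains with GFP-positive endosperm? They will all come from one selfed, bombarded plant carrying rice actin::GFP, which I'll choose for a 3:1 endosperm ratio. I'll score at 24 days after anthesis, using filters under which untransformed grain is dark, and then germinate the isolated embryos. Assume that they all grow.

Best answer: Autofluorescence is the usual worry, but your filters leave untransformed grain dark, so put that aside.

What matters more is that your forecast crosses from one tissue to another. A signal shows that a gene is active where you looked. Elsewhere the same DNA may be present and idle. You are reading endosperm to predict seedlings, and when these disagree in bombarded emmer, it is usually the seedling that is dark. A forecast of 200 is therefore liable to be high. Silencing of complex inserts may contribute, but the cause isn't settled.

Pencil in 180, bearing in mind that this is an average over very unequal families. Many lose almost nothing, while roughly one event in twenty gives no fluorescent seedlings, constitutive promoter notwithstanding. Choosing a 3:1 family won't settle which kind you have, since about a fifth of those segregate differently in the embryo.

For a real forecast, germinate some embryos from this event, from both bright and dark grains, keeping track of each one's endosperm. Multiply 200 by the proportion of bright endosperms whose seedlings also glow. Even 30 matches out of 30 leave room for a failure rate of about 10%, so confirm each seedling you keep, and hold several independent events in reserve.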